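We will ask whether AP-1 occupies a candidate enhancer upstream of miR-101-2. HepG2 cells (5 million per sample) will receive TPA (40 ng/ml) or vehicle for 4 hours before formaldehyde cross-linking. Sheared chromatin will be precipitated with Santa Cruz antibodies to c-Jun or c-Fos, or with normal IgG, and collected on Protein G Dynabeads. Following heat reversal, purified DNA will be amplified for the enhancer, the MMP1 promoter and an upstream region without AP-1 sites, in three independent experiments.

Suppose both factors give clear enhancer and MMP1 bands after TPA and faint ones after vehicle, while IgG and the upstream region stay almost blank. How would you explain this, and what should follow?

The result supports TPA-induced occupancy of the enhancer by AP-1 containing c-Jun and c-Fos. TPA activates protein kinase C and MAP kinase signalling, which increases the amount and activity of both proteins. The faint vehicle bands fit low basal occupancy.

Could the antibodies be recovering this DNA nonspecifically? Sticky beads or chromatin should also give bands with IgG or at the upstream region, and both are almost blank. Cross-reactivity would require two antibodies against different proteins each to recognise something else that appears after TPA at both the enhancer and MMP1, a known AP-1 target. That is far less likely than both detecting AP-1, so the straightforward reading stands.

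The next question is whether this occupancy drives transcription. Quantify enrichment by qPCR as a percentage of input, measure pri-miR-101-2 and mature miR-101 after TPA, and compare enhancer reporters with intact and mutated AP-1 sites. Loss of induction after deleting or silencing the endogenous enhancer would then link it to miR-101-2.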